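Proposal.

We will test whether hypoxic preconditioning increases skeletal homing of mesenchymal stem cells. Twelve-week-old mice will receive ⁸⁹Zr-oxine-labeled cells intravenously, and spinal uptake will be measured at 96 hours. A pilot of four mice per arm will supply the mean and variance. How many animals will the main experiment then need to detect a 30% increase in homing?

Review.

The calculation assumes that a long-lived tracer still marks its original carrier days later. Such tracers accumulate wherever they are taken, so the measurement includes their history. A fluorescent probe for surface receptors in worms illustrates this: it is carried into cells, where it probably accounts for much of the brightness.

Here, dying cells will release zirconium into the skeleton and inflate the pilot mean. A 30% gain in actual homing would produce a much smaller percentage gain in total signal, leaving the study underpowered. Extra animals or killed-cell controls would not eliminate the bias.

Please set the sample size after a pilot with deferoxamine, which removes most of this background and apparently leaves live cells labeled. Both arms need 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until scanning ends. Include an unchelated group to estimate removable signal, take the mean and variance from the chelated animals, and use the same regimen in the main experiment.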